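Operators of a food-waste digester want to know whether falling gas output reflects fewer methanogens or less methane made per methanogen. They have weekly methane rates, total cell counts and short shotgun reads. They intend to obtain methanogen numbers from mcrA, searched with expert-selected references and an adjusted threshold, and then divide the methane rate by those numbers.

Rate per methanogen equals output ÷ (total cells × carrier fraction), so overstating that fraction tenfold understates the rate tenfold. Despite careful references and thresholds, one marker can exceed its partner that much and trend backward, probably because fragments of other proteins match.

Real carriers shed mcrA, mcrB and mcrG reads together, which provides a test. Estimate each fraction as hits/(length × copies per carrier), divided by mean hits/length across universal single-copy genes. Derive a single rate only when all three agree in size, source lineages and weekly direction. Failing that, give each, tentatively trusting lower fractions from plausible taxa.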